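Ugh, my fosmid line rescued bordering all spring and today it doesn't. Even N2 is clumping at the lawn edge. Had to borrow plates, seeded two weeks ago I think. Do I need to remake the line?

No, suspect the plates. N2 is clumping too, and old, thick lawns encourage bordering because oxygen is lower at their edges.

1. Seed your usual NGM plates with your usual OP50 volume and grow them as you did in spring, or for about two days at room temperature.
2. Compare N2, the unrescued mutant and the rescue line side by side, using equal numbers of well-fed young adults. If the fosmid is on an array, pick marker-positive animals.
3. Score at your usual temperature and time, leaving the plates undisturbed beforehand.

If N2 still clumps, check for contamination and crowding, then try a fresh thaw. If N2 behaves but the rescue fails, thaw an early freeze of the line before reinjecting, since arrays can silence over generations.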